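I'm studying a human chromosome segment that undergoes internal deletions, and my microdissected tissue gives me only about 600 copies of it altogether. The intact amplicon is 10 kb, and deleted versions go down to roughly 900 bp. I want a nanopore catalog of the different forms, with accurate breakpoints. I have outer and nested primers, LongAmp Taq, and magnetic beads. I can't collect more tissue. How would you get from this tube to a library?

Keep all sizes together and divide the main amplification into four purified rounds. You might expect the 900 bp form to swamp everything, since guessed gains of 1.9 and 1.5 give (1.9/1.5)^40, or roughly 10,000-fold. That calculation is far too gloomy for this schedule, and separating sizes on its authority would cost you molecules.

Divide the sample among six reactions. Give each six cycles with outer primers and a 1.0× bead cleanup. Add unique molecular identifiers and universal tails in two nested cycles, then clean at 0.9×.

Now comes the important part. Run ten universal-primer cycles with ten-minute extensions at 65°C, clean at 1.0×, elute in 30 µl, and seed fresh mix with 10 µl. Continue until you have completed four rounds. Expect several bands reaching full length.

Group reads by identifier pair, remove chimeras, and merge similarly sized sequences above 99.5% identity.

Only about a tenth of your copies may be recovered. Experience comes from proviruses in human DNA, so rehearse on expendable material and check its lengths against limiting dilution.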